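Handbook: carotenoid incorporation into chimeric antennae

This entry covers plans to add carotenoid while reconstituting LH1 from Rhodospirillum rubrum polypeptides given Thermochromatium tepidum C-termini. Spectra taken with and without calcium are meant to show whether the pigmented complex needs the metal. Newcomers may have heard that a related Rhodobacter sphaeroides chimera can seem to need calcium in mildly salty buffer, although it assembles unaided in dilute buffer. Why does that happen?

The sphaeroides chimera assembles poorly without calcium near 0.02 M ionic strength and about threefold better with it. Near 0.06 M, only calcium-assisted assembly may remain visible, most likely because ionic strength itself drives an already small yield out of sight. The underlying sensitivity could lie in a generally fragile complex or in charge interactions at the tails. For a rubrum pair, anticipate the effect and check it.

1. Start in 50 mM Tris, pH 8.5, without added salt. Its ionic strength of about 0.014 M is inexpensive insurance against missing weak assembly.
2. Exclude phosphate, because it takes calcium out of solution.
3. Reconstitute the matched chains with bacteriochlorophyll a in duplicate, crossing zero or 45 mM NaCl with zero or 5 mM CaCl₂. Use the engineered pair, since wild type cannot reveal its tolerance.
4. Chill and scan. Calcium-free LH1 at low salt means that any calcium gain is enhancement, while its absence means only that none was detectable there.
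5. Run the carotenoid comparison at low salt unless the construct has passed a salt series covering the buffer you prefer.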